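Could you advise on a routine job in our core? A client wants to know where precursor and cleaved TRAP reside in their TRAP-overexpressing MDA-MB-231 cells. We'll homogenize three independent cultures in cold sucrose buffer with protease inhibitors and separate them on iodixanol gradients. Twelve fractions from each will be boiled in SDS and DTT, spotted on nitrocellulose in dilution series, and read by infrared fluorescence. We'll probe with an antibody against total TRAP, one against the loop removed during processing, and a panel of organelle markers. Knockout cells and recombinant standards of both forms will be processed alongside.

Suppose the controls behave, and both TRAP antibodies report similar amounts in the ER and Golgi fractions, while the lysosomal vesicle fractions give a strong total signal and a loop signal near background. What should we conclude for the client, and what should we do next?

The pattern fits precursor TRAP passing through the ER and Golgi and losing its loop in an acidic, protease-rich compartment. Most technical explanations for the missing signal hold up poorly. Boiling in SDS and DTT should remove masking by folding or binding partners, the knockout addresses cross-reactivity, and the standards and dilution series account for differing antibody sensitivity and saturation. Cleavage during handling is also unlikely to explain an almost complete loss in cold buffer with inhibitors, particularly when the loop survives in other fractions.

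The remaining risk is that a dot reports epitopes without showing the size of the molecule carrying them. Properly cleaved TRAP would give a strong total signal with no loop signal, but so would partly degraded TRAP that retains the total antibody's epitope. That matters here because the protein is overexpressed and lysosomes are where some of the surplus could be destroyed. I think normal processing is more likely, but neither the knockout nor the spotted standards can distinguish the two. Location is better supported, although matching marker profiles show co-fractionation, and late endosomes may overlap with lysosomes.

Tell the client that the ER and Golgi fractions contain mainly loop-bearing precursor, while the lysosomal fractions contain TRAP lacking the loop epitope, probably the cleaved form. Before making that assignment final, run the retained peak fractions from all three cultures on a reducing Western blot beside both recombinant standards, and probe for total TRAP. The precursor should run near 35 kDa, and the cleaved subunits near 20 to 23 and 16 kDa, depending on which your antibody recognizes. Discrete lysosomal bands matching the cleaved standard would justify reporting cleaved TRAP there, whereas a smear or mismatched fragments should be reported as probable degradation.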